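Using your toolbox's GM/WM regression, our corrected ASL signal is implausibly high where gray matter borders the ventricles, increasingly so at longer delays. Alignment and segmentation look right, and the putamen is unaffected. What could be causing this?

My best bet is labeled water in the CSF being assigned to gray matter. A GM/WM regression assumes that CSF contributes no difference signal, but label enters it around the choroid plexus and cortex, even at routine delays. That signal gets attributed to the small gray matter fraction nearby, inflating the estimate. CSF has a T1 of about 4.3 s, so the excess grows with delay, and the putamen is too far away to be affected.

These are the causes I would consider, in order:

1. CSF signal should inflate values near sulci as well as ventricles. Add the CSF fraction as a third regressor, fitted separately at each delay, ideally after fitting and subtracting the arterial component. Ignore the CSF coefficient where the kernel contains little CSF. It also absorbs arterial signal, so don't read it as blood to CSF exchange.

2. The plexus itself is highly perfused and is often labeled as CSF in an otherwise good segmentation. Contamination should be worst near the atria, temporal horns and upper surface of the thalamus. Draw a plexus mask on the T1 or FLAIR, dilate it by about one ASL voxel, and exclude those voxels before fitting. Masking afterward is too late, because the kernel has already spread the signal.

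3. An unstable fit can amplify either effect, or just noise, where the kernel contains little gray matter. Try a 7 × 7 kernel if you use 5 × 5, and reject fits with very little gray matter support.

The quickest check is to overlay the uncorrected, longest delay difference image on the T1 and compare the atria with the frontal horn tips, which contain no plexus. Focal hot spots point to the plexus, signal extending beyond it suggests CSF, and erratic values of both signs after correction suggest instability. Then rerun one subject with the CSF term, and again with the plexus also excluded. The border values should fall, most at long delays, while the putamen stays put. Lower values alone don't prove better accuracy, so check that pattern before keeping CSF in for everyone.

If the excess persists, report uncorrected values from eroded caudate and thalamus masks, and avoid interpreting the ventricular border. Refit arrival times too, since the extra late signal will have biased them upward.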